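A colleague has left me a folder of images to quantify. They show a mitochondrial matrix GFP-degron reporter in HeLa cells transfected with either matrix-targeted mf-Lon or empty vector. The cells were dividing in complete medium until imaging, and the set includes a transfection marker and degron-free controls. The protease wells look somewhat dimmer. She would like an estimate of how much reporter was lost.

Degradation by mf-Lon depends on adenine running low in ade2 yeast, where well-fed cultures can give false negatives. These are human cells, however, which lose reporter without adenine withdrawal, so I can analyse the images as they are. I will select transfected cells by the marker, subtract background and average mitochondrial GFP for each replicate. Fractional loss is 1 − (protease signal / empty-vector signal). The same calculation on degron-free controls will check specificity. Partial loss, very roughly half, would be unsurprising.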